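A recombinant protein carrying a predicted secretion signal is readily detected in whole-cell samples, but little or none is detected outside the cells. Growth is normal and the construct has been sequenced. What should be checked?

First check whether the protein is really stuck inside, or is exported and then lost or missed. Run equal culture equivalents of soluble cell extract, insoluble material and medium, plus medium concentrated 10 to 20 times. Include a cytoplasmic marker and a known secreted protein. If the host is E. coli, add a periplasmic fraction, because standard signal peptides deliver there and an empty medium is expected.

Otherwise, I'd consider these causes, in roughly this order:

- The signal peptide may work poorly with this protein or host. Look for uncleaved precursor, usually 2 to 3 kDa larger than a version without the signal, removing N-glycans first where relevant. Make sure no tag precedes the signal, and try several leaders proven in your host.
- The protein may misfold or overload the export machinery. Insoluble material suggests this, as do entirely Endo H-sensitive glycans in mammalian cells. Reduce expression and lower the temperature, to about 20 to 25°C for microbes or 32°C for mammalian cells.
- It may be retained or stuck to the surface. Check for a transmembrane segment, GPI anchor or ER retention motif, and remove any you can. Surface staining or a 0.5 M salt wash can reveal exported protein that remains attached.
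- It may be degraded or lost after secretion. Spike some into spent medium and compare recovery immediately and after a few hours. Immediate loss suggests adsorption or a concentration problem, so try TCA precipitation. Gradual loss calls for earlier harvest, protease inhibitors or a protease-deficient host.
- The tag may be clipped during secretion. Use an activity assay or an antibody against the protein itself, or move the tag.

For the next attempt, compare the current leader with two proven ones at high and low expression, sampling early and late. If none works, fuse the protein to a well-secreted carrier, change host, or purify it from the cells if it's active there.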